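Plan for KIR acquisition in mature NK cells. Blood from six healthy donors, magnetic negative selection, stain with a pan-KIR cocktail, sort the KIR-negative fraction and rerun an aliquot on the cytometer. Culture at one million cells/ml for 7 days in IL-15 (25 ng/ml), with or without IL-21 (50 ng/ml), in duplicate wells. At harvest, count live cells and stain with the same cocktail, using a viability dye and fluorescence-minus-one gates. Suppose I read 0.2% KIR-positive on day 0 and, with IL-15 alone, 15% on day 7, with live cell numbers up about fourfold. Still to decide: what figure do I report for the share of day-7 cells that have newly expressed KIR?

The simple reading is that about 15% of day-7 cells have newly expressed KIR. Could the residual positives have grown to that share instead? Each million cells seeded contains 2,000 positives and yields 600,000 among four million at harvest. That would require 300-fold expansion, or more than eight doublings in a week, while the culture overall managed two. This is implausible for mature KIR-positive NK cells in IL-15. At the average growth rate they would remain 0.2%, and even with twice as many doublings they would reach only 0.8%.

I will report about 15% (14.8% after subtracting baseline) as having acquired surface KIR, counting the progeny of cells that switched it on.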